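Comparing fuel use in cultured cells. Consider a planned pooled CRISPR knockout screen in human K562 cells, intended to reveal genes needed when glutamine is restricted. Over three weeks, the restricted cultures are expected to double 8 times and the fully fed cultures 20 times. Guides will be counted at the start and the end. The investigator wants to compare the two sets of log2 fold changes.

Harvest by doublings rather than by date whenever possible. In a pooled Streptococcus pneumoniae CRISPRi library, log2 fold changes are not proportional between conditions lasting 7 and 14 generations. Whether K562 screens share this behavior is unsettled, but if they do, dividing by doublings could create false glutamine dependencies.

With unequal doublings, plot fed against restricted values. Divide if they form a straight line with slope near 20/8, or 2.5. If only almost absent guides deviate, report those as bounds and scale the rest.

Otherwise, sample one medium at both doubling numbers with identical handling. Preserve the original difference if the mismatch disappears. If it continues, rerun with equal doublings or try cyclic LOESS, a curve-based alignment that can also erase real widespread effects.

*A student asks, "What causes this in the bacteria, and does the answer change what I do?"*

Shifting library composition might bias relative counts, or differences in medium and handling might produce real biology. The plot and single-medium control serve you either way. Make the plot before scaling, and confirm correction-dependent hits with individual knockouts.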